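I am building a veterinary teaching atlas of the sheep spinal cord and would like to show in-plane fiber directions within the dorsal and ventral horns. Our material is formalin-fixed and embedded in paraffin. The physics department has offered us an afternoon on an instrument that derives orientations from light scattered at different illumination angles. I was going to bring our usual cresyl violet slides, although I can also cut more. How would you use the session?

Bring newly cut 5 µm sections that still contain their wax. The horns are gray matter, where removing paraffin erases most of the usable directional signal. Cresyl violet brings back only some, although your existing slides should serve for white matter.

Choose the exposure on a waxed section, since it scatters strongly, and use that setting for the entire rotation. The evidence is slim and comes from brain, so check that horn orientations are locally consistent and reappear in the next section. Afterward, stain and rescan those same slides for your atlas labels.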